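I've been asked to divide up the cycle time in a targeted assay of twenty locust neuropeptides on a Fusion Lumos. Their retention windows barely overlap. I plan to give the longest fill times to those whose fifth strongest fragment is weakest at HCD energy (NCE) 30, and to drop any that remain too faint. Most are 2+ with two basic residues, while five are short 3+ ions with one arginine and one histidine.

Too few points across each peak would be the obvious worry, but with so little overlap I have time to spare. However, I'm grading different things under a single condition, and any that it suits badly will seem intrinsically weak. I remember that a chemically modified yeast polysaccharide looks a worse binder of an immune protein in standard buffer than with extra calcium, while the unmodified form is indifferent.

My equivalent may be those five ions. Their third proton has no basic side chain to sit on, which probably eases cleavage. I could end up lengthening fills, or dropping targets, to cope with fragments that I'm destroying myself.

With more charges than Arg, Lys and His combined, an HLA peptide can peak in the mid-teens, some ten units under its 2+ form. Wanting five fragments is no reason to stay in the twenties, as five can be plentiful down there. For my peptides and instrument, this is only a suspicion. I'll infuse standards, step NCE from 4 to 42 by twos, take each fifth-fragment maximum, and allot fill times from those intensities.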